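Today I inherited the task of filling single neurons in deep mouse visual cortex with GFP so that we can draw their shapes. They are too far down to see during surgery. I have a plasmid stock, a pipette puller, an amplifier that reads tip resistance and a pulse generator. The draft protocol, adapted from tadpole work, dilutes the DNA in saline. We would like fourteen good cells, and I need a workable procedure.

The decision that matters most comes before surgery. Saline works in tadpoles, but in mouse cortex it can leave virtually every cell unlabelled, as can artificial cerebrospinal fluid. Contacts still look fine, so I could waste weeks without noticing. Perhaps sodium upsets the permeabilised cell, although that explanation is untested. We have no validated saline protocol for mice, so I am changing the fill.

I'll make internal solution containing 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, adjusted to pH 7.3 and 290 mOsm. Plasmid goes in at 50–300 ng/µl, along with fluorescent dye to show blockages, and then I'll filter it.

My pipettes should measure 4–12 MΩ. I'll enter at about 150 mbar, drop to 15 mbar at search depth and move 2 µm each second. Once resistance has climbed over successive steps to 8–10% above baseline, I'll stop, since pushing further is unnecessary. Then I'll release pressure without sucking. Another rise is encouraging, whereas a sharp drop means clearing the tip and moving on.

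Resistance cannot tell me that I have a neuron, so I'll record for 1–2 minutes. If nothing fires, I'll try single 2–5 ms injections of 10–200 nA. That lets me keep quiet neurons and abandon contacts that never spike.

For delivery, I'll begin near −12 V, with 0.5–2 ms pulses at 50 Hz for about a second. I'll map sites at least 200 µm apart and perfuse 4–7 days later.

Twelve penetrations should give roughly two labelled cells per mouse. If 0.7 of those are usable, I need 14 ÷ (2 × 0.7) = 10 mice, plus pilots.

The case for this solution is still thin, so I'll compare two or three brains against my position log and revise both rates. Empty sites will send me back to the solution and plasmid, and clusters will mean turning the voltage down.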